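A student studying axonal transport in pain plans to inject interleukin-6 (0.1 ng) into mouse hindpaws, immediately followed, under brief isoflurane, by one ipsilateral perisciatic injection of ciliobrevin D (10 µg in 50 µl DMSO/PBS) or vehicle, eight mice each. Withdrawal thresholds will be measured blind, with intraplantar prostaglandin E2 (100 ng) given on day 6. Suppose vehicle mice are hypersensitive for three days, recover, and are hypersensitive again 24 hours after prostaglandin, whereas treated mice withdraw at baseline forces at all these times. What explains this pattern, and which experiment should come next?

Let's draw the paw, the sciatic nerve and the dorsal root ganglion. Interleukin-6 acts at the paw, and our dynein inhibitor sits on the route back to the cell bodies. Vehicle mice show acute hypersensitivity followed by priming, since this prostaglandin dose normally sensitises for only a few hours. Treated mice show neither.

If we blamed transport and were wrong, what would the vehicle control have missed? The drug might have blocked impulses like a local anaesthetic. But a numb paw should need more force than baseline, and these mice withdraw normally. A partial block would have to cancel the hypersensitivity almost exactly, leave thresholds unchanged when controls recover, and cancel it again a week after one injection. That is implausible, and lasting nerve damage fits poorly for the same reason.

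We could imagine a brief block preventing sensitisation from starting. These time points don't strictly exclude that, but it requires an additional drug action when dynein inhibition already explains the pattern. Normal thresholds and toe spreading in the first hours after drug alone would address it cheaply.

Our likeliest explanation is therefore that a dynein-carried retrograde signal is needed to establish both hypersensitivity and priming. Next we should look for that cargo. We can ligate the sciatic nerve, give interleukin-6 or saline in the paw, and measure candidates such as locally synthesised CREB on the paw side of the ligature over the following hours. Accumulation should rise with interleukin-6 and fall when ciliobrevin is applied between paw and ligature.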